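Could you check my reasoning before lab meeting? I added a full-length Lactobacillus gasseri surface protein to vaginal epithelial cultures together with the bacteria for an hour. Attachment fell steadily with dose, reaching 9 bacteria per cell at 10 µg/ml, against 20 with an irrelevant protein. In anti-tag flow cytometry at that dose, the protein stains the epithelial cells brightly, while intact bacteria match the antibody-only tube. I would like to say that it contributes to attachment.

Your reading is reasonable. An added protein can distort this assay when it binds both partners and tethers extra bacteria to the cells. Yours leaves the bacteria unstained, so it is a suitable competitor as it stands and needs no truncation.

Calculate inhibition in the ordinary way: 100 × (1 − 9/20) gives 55%. Present the dose curve with the variation between independent repeats. Say that the protein blocks sites the bacteria use, which supports a role in attachment. Because paralogs might share those sites, plan deletion and complementation if the strain allows it.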